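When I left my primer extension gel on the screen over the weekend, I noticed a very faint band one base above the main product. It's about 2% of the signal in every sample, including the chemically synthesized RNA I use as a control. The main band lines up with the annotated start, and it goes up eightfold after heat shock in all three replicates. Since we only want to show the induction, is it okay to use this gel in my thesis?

Yes, use it. The main band maps to the annotated start, the induction is reproducible, and the faint band doesn't affect that conclusion.

Reverse transcriptase commonly adds an untemplated nucleotide when it reaches the end of an RNA, giving a product one base longer. Seeing the same proportion with your synthetic RNA is good evidence that it comes from the assay, so there is no reason to suspect a second start site or repeat the experiment.

Since the exposure was long, just check in the imaging software that the heat shock bands aren't saturated, which would make you underestimate the induction. If they are, quantify a shorter exposure. Including or excluding the faint band makes no practical difference, provided you treat every lane alike.

Leave it visible in the figure and add a sentence to the legend, such as: "The minor product one nucleotide longer, also seen with the synthetic control RNA, is consistent with untemplated addition by reverse transcriptase."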